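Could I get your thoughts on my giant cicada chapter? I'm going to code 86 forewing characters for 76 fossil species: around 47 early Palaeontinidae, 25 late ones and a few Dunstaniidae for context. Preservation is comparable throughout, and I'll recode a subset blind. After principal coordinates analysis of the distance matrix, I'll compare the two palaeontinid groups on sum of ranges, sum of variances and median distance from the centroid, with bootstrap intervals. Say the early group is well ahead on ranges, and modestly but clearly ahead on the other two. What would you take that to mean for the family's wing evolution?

Wing variation first passes through fossilisation and coding, where missing characters could distort distances. Comparable preservation gives little reason for that loss to favour either group. Ordination then places both groups in one space and leaves little behind, provided disparity is calculated across all informative axes.

Unequal sampling enters at the summary step. Forty-seven species will capture more extremes than 25. For normally distributed scores, the expected range is roughly 13% greater with no underlying difference, and ordinary bootstrapping does not remove this. Sample variance, however, has no such bias. Estimating each centroid from its own sample shortens distances by roughly 1% in the early group and 2% in the late, too small a discrepancy to create a clear lead. Sample size could therefore exaggerate the range gap, but cannot explain agreement among all three measures.

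The result would mean that late Palaeontinidae had modestly less varied forewings than early ones, consistent with the family narrowing to a more restricted set of wing designs. Variance and centroid distance best express the size of that contraction, while ranges should be reported after rarefying the early group to 25 species. Whether flight specialisation or lineage loss caused it requires functional and phylogenetic evidence.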